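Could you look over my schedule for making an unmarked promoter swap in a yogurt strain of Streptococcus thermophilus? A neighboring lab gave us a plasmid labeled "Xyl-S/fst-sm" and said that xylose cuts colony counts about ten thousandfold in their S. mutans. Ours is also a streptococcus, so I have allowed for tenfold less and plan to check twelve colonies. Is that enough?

That label does not specify the repressor allele. XylR(A7S) and XylR(A7T) perform alike in S. mutans, yet in S. gordonii A7T selects about a thousandfold and A7S hardly at all. Neither predicts your species, so allow for complete failure. Sequence the whole cassette, obtain other variants, and insert each at your yogurt strain's target site. Plate dilutions of several clones with and without xylose. Proceed with a variant that grows normally uninduced and loses at least a thousandfold in colony count when induced. If counts barely fall, switch variants, since twelve colonies would probably all be parental.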